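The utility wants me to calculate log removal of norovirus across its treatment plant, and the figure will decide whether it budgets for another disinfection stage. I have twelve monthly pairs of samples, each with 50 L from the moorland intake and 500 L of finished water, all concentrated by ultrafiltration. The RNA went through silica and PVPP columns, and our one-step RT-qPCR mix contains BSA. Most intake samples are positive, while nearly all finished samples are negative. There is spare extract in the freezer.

Those finished-water negatives come from 500 L squeezed into a tiny volume. Ultrafiltration concentrates humic substances too, even from clear water, and enough can pass both columns to hide RNA. BSA alone may barely help. If the finished samples are the more suppressed, I will overstate removal, and if the intake samples are, I will understate it.

Before calculating anything, I will rerun samples and standards with T4 gene 32 protein (gp32) at 25 ng/µL plus non-acetylated BSA at 400 ng/µL, both final. The gp32 binds single-stranded nucleic acids and probably assists reverse transcription. It may recover several cycles, enough to move my answer by a log or more.

The evidence is thin and labs disagree, so I will first spike norovirus RNA into my worst extracts and clean water, comparing no additive, BSA, gp32 and both in triplicate. Then every sample gets a spike check. Any extract lagging water by more than about two cycles, allowing for native virus, gets diluted or repurified. Negatives that stay inhibited are inconclusive and cannot demonstrate removal.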